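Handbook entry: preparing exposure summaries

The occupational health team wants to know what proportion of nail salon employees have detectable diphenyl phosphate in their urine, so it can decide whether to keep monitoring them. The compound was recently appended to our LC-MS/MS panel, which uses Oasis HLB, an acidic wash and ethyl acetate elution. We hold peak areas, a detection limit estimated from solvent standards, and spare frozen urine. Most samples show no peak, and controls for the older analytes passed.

A peak reflects only the analyte that survives extraction and then ionizes. This HLB procedure can lose most diphenyl phosphate while other compounds come through intact, so counting peaks may badly understate exposure.

1. Extract pooled urine on both HLB and Bond Elut Plexa, with blanks and triplicates spiked before and after extraction. Sorbents can differ around tenfold for some acids, but evidence is sparse and local figures are essential.
2. Spike with labeled diphenyl phosphate to avoid background. Include the remaining panel, because Plexa can be much worse for polar neutrals.
3. Calculate 100 × before-spike area / after-spike area. This gives percent recovery separately from ion suppression.
4. If recovery is poor, switch sorbent or test another eluent. No correction factor can restore an absent peak.
5. Divide after-spike area by solvent standard area for dilute and concentrated urines. Multiply by fractional recovery to choose low spikes, then use those to establish precision and a realistic detection limit.
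6. Rerun the frozen urine before reporting the proportion if losses were large. Otherwise, monitoring could end because of a cartridge choice.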